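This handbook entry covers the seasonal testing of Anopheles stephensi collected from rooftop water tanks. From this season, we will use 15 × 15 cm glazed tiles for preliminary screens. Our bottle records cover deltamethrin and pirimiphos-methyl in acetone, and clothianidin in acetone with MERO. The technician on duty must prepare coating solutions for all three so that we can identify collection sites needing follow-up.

A quick conversion by area would wrongly flag susceptible populations as clothianidin resistant. It roughly suits our two plain acetone treatments, but tiles can cut the potency of MERO-dependent compounds by a factor of about 10–200.

1. Establish the MERO level first, beginning at 2000 ppm with a MERO-only tolerance control. At 800 ppm, tiles may need tens of times more clothianidin.
2. Prepare eight fivefold dilutions starting at 10 mg/ml in that diluent, and spread 1.125 ml per tile. This spans 500 to about 0.006 mg/m², wide enough to catch a large shift.
3. Dry for one hour, expose susceptible adults for 30 minutes and count deaths at 24 hours. Keep these conditions fixed so that runs remain comparable.
4. Fill in the transition and confirm almost total mortality at high doses on fresh batches, because performance varies between coatings.
5. Double the surface dose estimated to kill 99.9%, then divide by 50. This gives a provisional coating concentration in mg/ml.
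6. Include the reference colony and standard bottles in every screen. Reference survivors signal assay trouble, and tile doses remain too poorly established for formal reporting.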